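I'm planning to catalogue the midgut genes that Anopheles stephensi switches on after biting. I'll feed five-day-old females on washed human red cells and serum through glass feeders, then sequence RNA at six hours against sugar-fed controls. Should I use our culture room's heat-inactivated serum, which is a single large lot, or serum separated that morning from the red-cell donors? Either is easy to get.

You want to describe a natural response, and one of your candidate stimuli has been heated. Warming a biological mixture selects for its toughest ingredients, usually without any visible sign. Pepsin digests of the milk protein lactoferrin show the cost: the customary hot step that stops digestion can strip much of their antibacterial power, possibly by unfolding active fragments.

Your serum could be similarly depleted, leaving genuinely blood-responsive genes off your list. For Anopheles that's a suspicion. In Aedes albopictus, on limited evidence, heating the plasma shifts hundreds of genes at six hours, mostly downward, and abolishes a rise in transcripts from the symbiont Wolbachia.

So take the morning's serum, and regard inactivation as an experimental treatment. To see whether it matters in your species, heat half of each donor's serum at 56°C for 30 minutes. Combine each half 1:1 with the same red cells and feed them in parallel with sugar, starting with four pools per group. The two blood meals should reveal what heating changes, while unheated versus sugar gives you your catalogue.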